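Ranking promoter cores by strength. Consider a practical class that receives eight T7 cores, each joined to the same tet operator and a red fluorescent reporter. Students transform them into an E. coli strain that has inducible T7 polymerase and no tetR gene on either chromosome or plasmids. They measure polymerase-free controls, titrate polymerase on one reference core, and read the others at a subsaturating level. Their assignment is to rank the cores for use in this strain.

Assuming that the operator calls for a leak correction would add a parameter these data cannot sensibly determine. That correction matters when repressor is present: T7 promoters then retain an output above background proportional to polymerase level T divided by the core's activation constant K_A, even at saturating repressor. These cells make no TetR, so ordinary activation analysis applies. Subtract each polymerase-free control and fit the reference to αx^m/(1 + x^m), with x = T/K_A. Holding α and m fixed, solve for each remaining K_A. The smallest identifies the strongest core.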